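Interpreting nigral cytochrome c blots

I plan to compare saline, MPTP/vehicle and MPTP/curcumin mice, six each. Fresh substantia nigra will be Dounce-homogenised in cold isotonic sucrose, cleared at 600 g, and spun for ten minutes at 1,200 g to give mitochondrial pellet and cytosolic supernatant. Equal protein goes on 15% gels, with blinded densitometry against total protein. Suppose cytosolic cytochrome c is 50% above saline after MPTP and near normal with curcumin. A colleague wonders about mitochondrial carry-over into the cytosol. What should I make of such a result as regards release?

The 1,200 g spin is far too gentle. Ten minutes at that force brings down leftover nuclei and heavy debris, whereas mitochondria need roughly 10,000–17,000 g. Most will therefore remain in your "cytosol", and their cytochrome c will swamp the small released pool. Release would mostly move protein between two compartments within the same sample, so a 50% rise could instead reflect mitochondrial content, fragmentation or recovery, any of which curcumin might alter.

Your colleague is right, and the result would establish neither release nor its prevention. Pellet at about 12,000–17,000 g for 15–20 minutes, clarify the supernatant, ideally at 100,000 g, and confirm that it lacks COX IV before comparing groups.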